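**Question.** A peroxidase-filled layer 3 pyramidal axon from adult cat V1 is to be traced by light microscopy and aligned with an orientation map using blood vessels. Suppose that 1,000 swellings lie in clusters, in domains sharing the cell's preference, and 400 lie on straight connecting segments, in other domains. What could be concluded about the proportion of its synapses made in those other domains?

**Model answer.** The objects are being identified by contour, with their contents untested. Such counts collect unrelated things of similar appearance. In virus-treated bacterial cultures, for example, mere clumps of cells get scored as biofilm, crediting mutants with a structure they cannot build.

Here, any bulge would be credited as a synapse. All the evidence for contacts in other domains comes from connecting segments, so nonsynaptic bulges there would make the cell seem less selective than it is.

In this cell type, only about half of connecting-segment swellings are synaptic, the remainder containing mitochondria and no vesicles. Cluster swellings are almost all synaptic. The counts should therefore be converted separately, as 1,000 × 1 and 400 × 0.55. The estimated proportion is 220/1,220, or 18%, against an uncorrected 29%. It should be reported with a range of at least 14–22%, obtained by varying the second factor from 0.4 to 0.7.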